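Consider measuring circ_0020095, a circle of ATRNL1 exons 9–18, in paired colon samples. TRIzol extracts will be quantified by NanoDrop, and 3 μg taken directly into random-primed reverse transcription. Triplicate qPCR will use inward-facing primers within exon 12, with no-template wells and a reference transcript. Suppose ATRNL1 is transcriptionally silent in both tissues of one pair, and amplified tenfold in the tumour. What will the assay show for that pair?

RT-qPCR reports RNA only if the primers cannot amplify DNA or the DNA has been removed. Circle assays normally get their specificity from outward-facing primers across the back-splice, which genomic DNA would match only after an unusual rearrangement. Your inward-facing pair within exon 12 amplifies the circle, linear mRNA and the gene equally well.

With transcription silent, neither RNA contributes, so the question is how much DNA survives. TRIzol commonly leaves some, NanoDrop cannot distinguish it, and you have no DNase step. Even a rough 0.1% of 3 μg is 3 ng, or about 900 copies of a normal locus, readily detectable in a fraction of the reaction. An abundant reference transcript will barely register that contamination, so normalisation will not cancel it.

Expect late but real amplification in both tissues, with the tumour roughly 3.3 cycles earlier. That will look like tenfold circle upregulation, varying with DNA carryover, although no circle is present. No-template wells will stay clean and melt curves will look correct. Treat with DNase, include no-RT controls, which would expose the present artefact, and use divergent primers across the exon 18 to exon 9 junction, confirmed by sequencing and RNase R resistance. This pair should then be negative.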